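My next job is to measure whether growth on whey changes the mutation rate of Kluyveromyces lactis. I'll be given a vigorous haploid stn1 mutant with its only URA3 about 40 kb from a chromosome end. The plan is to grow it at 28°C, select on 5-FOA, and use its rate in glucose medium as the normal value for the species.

I should first compare this strain with an STN1 wild type carrying URA3 at the identical site, both grown in glucose at 28°C. Stn1 helps cap telomeres, and vigor tells me little about the DNA near them. In Saccharomyces cerevisiae, a capping defect can leave growth normal while exposing single-stranded DNA that mutates several times faster, tens of kilobases inward. Whether that happens in this strain is unknown, which is my reason to measure it.

I'll plate at least twelve independent colonies per strain on rich medium and 5-FOA. From mutant frequency f and cells per colony N, I'll solve μ = f/ln(Nμ), then compare median rates with 95% confidence intervals.

If they match, I can keep the proposed baseline. If the mutant runs higher, I'll move URA3 inward in both backgrounds and see whether the excess fades, as a telomeric source would predict. A site just past 90 kb is my first candidate. The whey experiment will use a position where the two strains agree.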